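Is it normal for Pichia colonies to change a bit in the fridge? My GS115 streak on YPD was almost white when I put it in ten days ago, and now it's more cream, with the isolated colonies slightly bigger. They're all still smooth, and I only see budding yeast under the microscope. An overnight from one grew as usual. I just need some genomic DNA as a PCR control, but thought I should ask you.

Yes, that's normal. Pichia keeps growing slowly in the fridge, and colonies turn from nearly white to cream as they age. Isolated ones grow most because they have less competition for nutrients. With smooth colonies, only budding yeast and a normal overnight, you can go ahead.

For a PCR control, a quick lithium acetate prep is plenty. Suspend a colony, or the pellet from 200 µL of overnight culture, in 100 µL of 200 mM lithium acetate with 1% SDS and heat at 70 °C for 5 minutes. Add 300 µL of ethanol, vortex and spin at 15,000 g for 3 minutes. Wash the pellet with 70% ethanol, dry it briefly and resuspend in 100 µL of water or TE. Spin down the debris and use 1 µL of supernatant per reaction. If the band is weak, try a tenfold dilution, since leftover SDS inhibits PCR.

The DNA will keep at -20 °C for future controls, and the sealed plate is good for about a month in the fridge.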